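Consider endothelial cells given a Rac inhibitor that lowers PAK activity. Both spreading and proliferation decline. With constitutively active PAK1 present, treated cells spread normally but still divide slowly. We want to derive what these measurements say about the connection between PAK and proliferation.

For illustration, write proliferation as Y = aP₁ + bP₂ + cX, where P₁ and P₂ are PAK1 and PAK2 activities and X is another pathway. Suppose treatment lowers each from one to zero. Restoring P₁ leaves a deficit of b + c, so dependence on PAK2 looks identical to dependence on X, however often you replicate.

Separate, verified knockdowns isolate a and b. Perform them, measuring both outputs, and deplete Rac to test the shared upstream link. If proliferation follows PAK2, attempt rescue with active PAK2 before invoking X.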